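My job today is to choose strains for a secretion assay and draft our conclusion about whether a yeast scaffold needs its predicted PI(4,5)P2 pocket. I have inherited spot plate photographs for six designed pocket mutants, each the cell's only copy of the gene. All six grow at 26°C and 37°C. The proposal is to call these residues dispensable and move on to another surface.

I should respot all six beside wild type at 26, 30, 35, and 37°C, in verified incubators, before dropping the pocket. Such mutants sometimes fail at 35°C despite growing at 37°C, where extra PI(4,5)P2 may compensate. That is documented for few alleles, but one repeatable failure here would overturn our conclusion and give us a strain for the secretion assay, which I'd run where it grows worst. Until then, my draft will say "grows at 26°C and 37°C; intermediate temperatures untested," and leave the importance of these residues open.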